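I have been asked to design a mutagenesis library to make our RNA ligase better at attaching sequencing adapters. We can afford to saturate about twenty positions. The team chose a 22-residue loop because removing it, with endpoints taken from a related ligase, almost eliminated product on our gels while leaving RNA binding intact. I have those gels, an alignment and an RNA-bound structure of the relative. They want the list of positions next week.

The whole budget rests on that deletion. If it clipped one hinge residue that positions RNA, I could spend the library on a dispensable loop body. Intact binding does not exclude this, since bound RNA can still be misaligned.

Before choosing positions, I will locate both endpoints on the structure and mark neighboring RNA contacts. Then I will make a deletion confined to the disordered interior, the original deletion with only the suspect residue put back, and an alanine substitution of that residue in the full protein. Lacking a suspect, I will pull in each endpoint separately. I will run these beside wild type and the old mutant over a thousandfold dilution series, comparing the enzyme needed for equal adapter ligation.

If both new deletions are active and the alanine mutant is weak, the hinge caused the defect, and our gels give no reason to favor the interior. If folded, hinge-sparing deletions stay weak, the body remains a reasonable target, and I will vary its conserved positions together to allow for redundancy.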